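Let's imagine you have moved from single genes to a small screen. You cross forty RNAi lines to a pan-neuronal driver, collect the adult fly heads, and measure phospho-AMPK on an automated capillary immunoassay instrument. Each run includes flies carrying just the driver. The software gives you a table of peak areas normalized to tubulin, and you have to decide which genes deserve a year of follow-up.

What goes in your denominator? Choose the driver-only flies, and nearly everything may look like a hit. Neurons expressing a hairpin can push head phospho-AMPK up some two- to threefold, even if that hairpin matches no fly gene. The change is in the sample, so a better instrument won't remove it. Undriven lines will miss it, and retesting with another hairpin may simply reproduce it.

So put a driven luciferase or GFP hairpin in every run, matched to your library's construction and background. Add two or three driven hairpins against unrelated genes, keep the parental controls, and grow everything together. Measure total AMPK too.

Non-targeting over driver-only tells you the artifact. Candidate over non-targeting tells you the gene's effect, and that is the ratio you test and give a confidence interval. Pursue candidates clearly above the spread of control hairpins, confirming them with mutants or CRISPR. The rest remain unresolved. And don't borrow my rough figure as your cutoff, because it rests on slim evidence. Let your own controls set it.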